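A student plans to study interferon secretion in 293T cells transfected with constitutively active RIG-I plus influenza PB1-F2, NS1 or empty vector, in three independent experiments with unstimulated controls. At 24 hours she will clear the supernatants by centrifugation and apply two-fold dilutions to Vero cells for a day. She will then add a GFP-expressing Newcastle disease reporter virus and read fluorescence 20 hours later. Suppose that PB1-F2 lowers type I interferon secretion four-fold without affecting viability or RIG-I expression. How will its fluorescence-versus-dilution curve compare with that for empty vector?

The readout runs inversely to interferon: concentrated supernatant protects the Vero cells and suppresses GFP, and fluorescence rises as that protection is diluted away. Vero cells suit this well because they respond to human type I interferon but cannot make their own, so neither the reporter virus nor carried-over transfection material will trigger a second round of it.

The main question is whether something else in the supernatant contributes protection. RIG-I signalling also induces interferon lambda and other cytokines, and Vero cells can respond to lambda. To hide much of the difference, that activity would have to rival type I interferon near the endpoint and be spared by PB1-F2. For example, an unchanged contribution of 10% of the control activity would only reduce a four-fold shift to roughly three-fold. Interferon beta is likely to dominate here, and lambda depends on much the same induction pathway, so it would probably fall too. Type I neutralisation could confirm the attribution, but I would not expect this to change the result.

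She also needs the dilutions to span the transition. If both supernatants protect fully throughout, the curves will look identical. Active RIG-I normally gives a readily titratable response, so a sufficiently long series takes care of that.

She should see a curve of similar shape shifted by about two two-fold steps towards more concentrated supernatant. If empty vector gives half-maximal fluorescence at 1:128, for instance, PB1-F2 should do so at about 1:32. At the same intermediate dilution, PB1-F2 wells will be brighter. The curves will meet at the unprotected plateau at high dilution, and also near background at low dilution if both protect fully. The four-fold difference should be read from that horizontal shift, since the fluorescence ratio at a single dilution need not be four.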